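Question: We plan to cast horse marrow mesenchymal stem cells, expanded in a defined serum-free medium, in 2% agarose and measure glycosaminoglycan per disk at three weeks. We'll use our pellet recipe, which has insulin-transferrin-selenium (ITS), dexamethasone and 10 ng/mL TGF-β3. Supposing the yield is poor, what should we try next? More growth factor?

Best answer: You would be keeping the recipe while taking away the cells' neighbours. Many cells depend partly on contact and anchorage to stay alive, and may need more from their medium once isolated. If that happens in your gel, a low yield would look like weak induction when there were simply few cells left to induce.

Human marrow stem cells expanded without serum can die in agarose on an ITS medium that supports both their pellets and embedded chondrocytes. Lost contact is only a proposed explanation, but retaining 5% of the expansion medium, SPE-IV, protects them and still allows differentiation.

For horse cells this is only a lead. Before raising the growth factor, try 0, 2.5, 5 and 10% of your expansion medium throughout induction. Stain undigested disks for live and dead cells around day 10, then choose a dose that supports both survival and day-21 differentiation.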